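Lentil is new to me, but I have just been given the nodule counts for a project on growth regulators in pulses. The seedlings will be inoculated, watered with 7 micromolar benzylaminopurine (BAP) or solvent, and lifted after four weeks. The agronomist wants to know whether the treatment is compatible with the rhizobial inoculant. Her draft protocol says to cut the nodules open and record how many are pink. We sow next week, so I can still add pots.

I cannot assume that pink means infected under a cytokinin. In chickpea, mature BAP-induced pseudonodules can have pink centres and peripheral vascular bundles without any rhizobia. The evidence is thin and the colour is known only from chickpea, so lentil may well differ. Still, if it happens here, we could approve a treatment that suppresses infection. I will trust colour only once stained cells show that it works.

1. I will grow uninoculated BAP plants as negative references and use inoculated solvent plants as positives. Uninoculated solvent plants will check for contamination. All need the full four weeks, since the colour can appear late.

2. I will count every swelling, note its colour and section it through the middle, including every pink one. I can cut 100 micrometre vibratome sections in 3% agarose. A razor will do only if it lets me tell the references apart.

3. I will use 0.05% toluidine blue at pH 4.4, timing the stain on those references.

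4. The deciding feature will be large central cells with dark purple contents. Where several sections have only smaller cells with unstained interiors, I will write uninfected. Stained walls do not qualify, shape is merely a hint, and decayed structures are unscorable.

5. If numbers become unmanageable, I will pick randomly within each plant and use infected nodules = total structures × infected fraction of the sample. No fraction gets transferred between treatments.

6. To check that pseudonodules lack rhizobia, I will take about ten from different plants, surface-sterilise them for five minutes in 1% sodium hypochlorite, rinse, crush and plate on rhizobial medium at 28°C, with true nodules alongside. Other bacteria may grow, so the test is whether isolates nodulate sterile-grown lentils without cytokinin.

My report will describe infection, since these sections cannot demonstrate nitrogen fixation.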